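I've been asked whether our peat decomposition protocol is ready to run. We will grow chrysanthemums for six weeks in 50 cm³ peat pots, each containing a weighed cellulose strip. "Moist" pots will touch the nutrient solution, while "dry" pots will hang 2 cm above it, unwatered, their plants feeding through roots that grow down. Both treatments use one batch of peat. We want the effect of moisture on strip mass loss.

Different starting microbes would be the obvious objection, but the shared batch of peat takes care of that.

I'm less comfortable that one treatment is defined by separation from a liquid, while the design requires something to grow across the separation. Surface tension gathers wet filaments together, and the crevices between them act as capillaries. A fully wettable channel of 0.5 mm radius lifts water about 30 mm, which is more than our clearance.

So the roots that feed the plants could also irrigate my "dry" strips. Some would spend weeks about as wet as the moist treatment. That would shrink the contrast, and I might conclude that moisture hardly affects decomposition.

The protocol isn't ready. As few as three chrysanthemum roots stuck together over 1–2 cm can hold peat above 70% water by volume. A pot can be dry before its roots cross and very wet later, though I can't assume that all will switch.

I'll add regular inspections, with the pots left in place because lifting can make bundles. Each gets scored as having no roots in solution, separate roots, or a continuous wet bundle. Spare pots from each class will be oven-dried soon after transplanting and again after establishment; at 50 cm³, each gram lost means two percentage points of water. I'll also part the bundles under a few spares, which should then dry relative to undisturbed ones. Strip losses will be analysed against root class and measured moisture.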